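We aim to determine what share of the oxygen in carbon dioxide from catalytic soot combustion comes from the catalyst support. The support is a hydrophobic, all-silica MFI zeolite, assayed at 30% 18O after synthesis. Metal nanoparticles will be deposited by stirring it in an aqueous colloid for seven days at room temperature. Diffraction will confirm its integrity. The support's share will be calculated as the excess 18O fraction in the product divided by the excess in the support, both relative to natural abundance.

The denominator will be the support's enrichment measured after deposition and drying. Pure-silica zeolites swap framework oxygen with liquid water despite their hydrophobicity, even when silanols are undetectable and diffraction is unchanged. A stirred week could remove around a third of the label from MFI, so using 30% would understate the support's contribution by about a third. That figure is only a guide inferred from uptake, and the colloid may behave differently from plain water. We will therefore first treat a small portion identically and assay its 18O content, then assay each finished batch and keep it dry until use.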